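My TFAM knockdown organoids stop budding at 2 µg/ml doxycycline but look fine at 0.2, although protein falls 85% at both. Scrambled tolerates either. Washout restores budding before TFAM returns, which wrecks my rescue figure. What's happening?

My best bet is that you have two hits on mitochondria. Doxycycline inhibits mitochondrial translation at around 1 µg/ml and above. Scrambled organoids have enough reserve to cope, but those with depleted TFAM and less mtDNA may not. Washout relieves the translation block quickly, so budding could return while TFAM is still low. That would mean 85% knockdown alone is insufficient to stop budding over this period. This added sensitivity to dox may not occur in every system, so check it in your organoids.

There are two other possibilities:

- The higher dose may produce more hairpin and an off-target effect, even though TFAM knockdown has plateaued. An independent hairpin should avoid that.
- The blot may hide a real difference in residual TFAM. Check with a lysate dilution series and mtDNA qPCR, although recovery before TFAM returns argues against this.

The quickest test is to hold knockdown and scrambled organoids at 0.2 µg/ml and add chloramphenicol, which inhibits mitochondrial translation without inducing the hairpin. Try roughly 1 to 30 µg/ml. If budding stops only in the knockdown at a dose scrambled tolerates, that supports two hits. Alongside, blot MT-CO1 against nuclear-encoded SDHA at both dox doses and after washout. I'd expect MT-CO1 to track budding better than TFAM does.

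For the figure, I would keep washout only as a comparison, since it removes the drug and releases the knockdown together, and rebuild it this way:

- Use 0.2 µg/ml, refreshed every two days, and follow budding and mtDNA over two or three passages. Depleting mtDNA takes cell divisions, so a phenotype may emerge later.
- Rescue with hairpin-resistant TFAM while keeping dox constant, with empty vector and scrambled controls. Aim for near-endogenous expression, since excess TFAM can itself suppress mitochondrial transcription.
- Keep glucose, pyruvate and uridine consistent, because they can mask respiratory defects. Lower glucose may reveal one.

If low-dose knockdown never affects budding, use a dox-free approach, such as inducible Cre deletion or CRISPR, to test more complete loss. If the chloramphenicol test agrees, your existing result may still earn a panel as evidence that TFAM depletion sensitises organoids to mitochondrial translation inhibition.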